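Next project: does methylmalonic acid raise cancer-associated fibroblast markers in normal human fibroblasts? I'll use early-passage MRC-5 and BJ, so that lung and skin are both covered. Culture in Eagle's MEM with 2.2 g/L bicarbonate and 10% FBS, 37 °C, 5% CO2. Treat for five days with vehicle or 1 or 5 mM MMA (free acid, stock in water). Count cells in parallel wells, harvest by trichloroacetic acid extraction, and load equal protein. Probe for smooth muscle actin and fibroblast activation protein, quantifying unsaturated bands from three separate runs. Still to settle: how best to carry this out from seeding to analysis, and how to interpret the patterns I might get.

The medium contains about 26 mM bicarbonate, and each MMA molecule releases two protons. After CO2 equilibration, 1 mM should barely change pH, while 5 mM consumes about 10 mM bicarbonate, lowering pH from roughly 7.4 to 7.2. That remains within the normal culture range, so acidity alone is unlikely to activate the fibroblasts.

Seed at matched passage, sparsely enough to avoid prolonged confluence, and treat the next day. Equilibrate dosed media in the incubator before use, match water volumes, and refresh on days two and four. Include TGF-β1 as a positive control. On day five, count the parallel wells, rinse off serum, precipitate with trichloroacetic acid, and resolubilize fully. Normalize bands to total protein, then to each run's vehicle.

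A reproducible, dose-related rise in both markers in both lines supports MMA inducing a CAF-like marker profile. One marker rising suggests partial activation, and one line responding suggests a tissue or donor difference. Induction alongside markedly reduced counts could reflect stress or arrest. Flat markers with a working positive control mean no detectable induction under these conditions.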